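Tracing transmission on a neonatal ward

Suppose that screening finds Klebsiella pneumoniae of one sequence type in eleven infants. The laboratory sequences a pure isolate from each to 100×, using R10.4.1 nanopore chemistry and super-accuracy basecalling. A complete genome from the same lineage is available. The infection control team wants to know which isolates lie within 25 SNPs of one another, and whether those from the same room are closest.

Such fine comparisons require candidate sites from two callers. Clair3 sometimes classifies a well-supported SNP as heterozygous, and its `--haploid_precise` option then removes it without warning. Loss from some carriers invents differences if absence is read as reference. Loss from all carriers shrinks distances and leaves no site to recheck. Retaining every heterozygous call introduces still more error.

Map the reads to the reference and call them with both Clair3 and PACU. Filter each set separately, starting near an allele frequency of 0.8 and taking quality cutoffs from its own score distribution. Pool the sites and recount bases in every isolate, recording N wherever either strand lacks a clear majority for the same base. Restore a discarded call only if PACU and the counts support it. Keep uniquely mapped repeats of normal depth, since blanket masking wastes resolvable SNPs.

After removing recombination, check pairs near 25 SNPs against polished assemblies. The pooling step has not been benchmarked, so validate the workflow against Illumina data from the same isolates.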